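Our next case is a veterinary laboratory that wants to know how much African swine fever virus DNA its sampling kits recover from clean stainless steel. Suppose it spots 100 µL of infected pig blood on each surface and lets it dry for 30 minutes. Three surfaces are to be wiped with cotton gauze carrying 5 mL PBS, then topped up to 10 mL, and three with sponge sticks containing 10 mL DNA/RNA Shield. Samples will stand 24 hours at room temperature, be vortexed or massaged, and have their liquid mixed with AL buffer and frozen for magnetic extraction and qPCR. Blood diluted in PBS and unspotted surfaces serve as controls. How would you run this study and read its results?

The viral genome is double-stranded DNA packed inside a sturdy, layered particle, and qPCR needs only a short stretch intact. We therefore expect little loss over 24 hours at room temperature, even in PBS without preservative, and can run the study as planned. We dilute 100 µL of the same blood into 10 mL as our full-recovery reference, extract equal volumes of everything together, and require the unspotted surfaces to be negative. With efficient amplification, a wipe reading one cycle later than the reference has recovered roughly 50%, and one reading 3.3 cycles later roughly 10%. We report each kit's mean and range, remembering that three surfaces apiece will resolve only sizeable differences.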